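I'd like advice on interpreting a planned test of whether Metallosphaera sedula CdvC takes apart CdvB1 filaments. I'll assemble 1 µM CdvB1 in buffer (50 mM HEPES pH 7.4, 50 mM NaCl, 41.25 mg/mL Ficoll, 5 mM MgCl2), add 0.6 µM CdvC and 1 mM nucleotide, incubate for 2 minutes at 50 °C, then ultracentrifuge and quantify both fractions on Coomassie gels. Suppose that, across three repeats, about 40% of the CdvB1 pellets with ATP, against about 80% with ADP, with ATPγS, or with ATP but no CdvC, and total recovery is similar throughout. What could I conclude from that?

Let's start with what the spin measures. Large assemblies pellet and small species stay up, so a fall from 80% to 40% means that about half of the normally sedimentable CdvB1 has moved into the supernatant. Since total recovery is similar, we can't explain that by degradation or loss on the tube walls.

We might wonder whether the Ficoll works against CdvC, either by slowing its ATPase or by stabilizing the filaments. But about 4% Ficoll is mild crowding, and it is present in every tube. To mislead us, it would have to suppress the enzyme enough to hide its activity, and we see a twofold change in pelleting. Any inhibition would only mean that we are underestimating what CdvC can do.

Could we get the same shift without the enzyme doing work? ATP might destabilize the filaments itself, but ATP without CdvC leaves 80% in the pellet. With 0.6 µM CdvC against 1 µM CdvB1, we should also consider simple binding that holds subunits in solution. Yet the same amount of CdvC does nothing with ADP or with ATPγS, which approximates the ATP-bound state. The shift needs both the enzyme and a readily hydrolyzed nucleotide, just as we would expect for a Vps4-like ATPase acting on an ESCRT-III-like polymer.

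So we can conclude that CdvC disassembles CdvB1 polymers into non-sedimenting species in a manner dependent on ATP hydrolysis, with no other protein required under these conditions. We would report a drop of 40 percentage points, or about half the pelletable material. We wouldn't convert that into a rate, because disassembly and reassembly can continue during the spin, and we wouldn't call the products monomers, because small oligomers also stay in the supernatant.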